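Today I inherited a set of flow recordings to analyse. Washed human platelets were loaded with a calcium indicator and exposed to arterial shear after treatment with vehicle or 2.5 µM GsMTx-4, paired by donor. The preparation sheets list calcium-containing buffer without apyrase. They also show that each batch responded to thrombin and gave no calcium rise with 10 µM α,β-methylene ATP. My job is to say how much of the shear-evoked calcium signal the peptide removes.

The obvious move is to compare GsMTx-4 with vehicle and quote percentage inhibition. Is there anything here that would make that misleading?

It can mislead when P2X1 is functional, because this dose also trims that ATP-gated channel's calcium response by about 40%. That applies in whole blood, where ectonucleotidases preserve the receptor, and in washed platelets protected by apyrase. There I would put 1 µM NF449 on both sides and compare the combination with NF449 alone.

These cells had no apyrase, however, so I would expect released ATP to have desensitised P2X1. The lack of response to α,β-methylene ATP confirms it. External calcium was available, and the thrombin response shows that the cells and dye worked. There is no P2X1 signal for the peptide to reduce, so NF449 is unnecessary. The two existing arms will do.

First I'll check that each pair had the same solvent, shear and imaging settings, and that the peptide had time to act. Thirty seconds of pretreatment is sufficient.

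Then I'll subtract background, normalise each trace to its resting fluorescence, and integrate the rise above baseline over the same period of flow. I'll average repeat recordings within each donor and condition, so that donors are my replicates.

With C as the vehicle response and G as the treated response, I'll calculate 100 × (1 − G/C) for each donor. I'll plot the pairs and give the mean inhibition with a confidence interval, stating that vehicle is the denominator.

In the write-up, I'll call this the GsMTx-4-sensitive share of the shear-evoked calcium signal and include the buffer details and agonist checks. I can mention Piezo1 as the leading candidate, although identifying the channel would take genetic evidence. I can start on the recordings this afternoon.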